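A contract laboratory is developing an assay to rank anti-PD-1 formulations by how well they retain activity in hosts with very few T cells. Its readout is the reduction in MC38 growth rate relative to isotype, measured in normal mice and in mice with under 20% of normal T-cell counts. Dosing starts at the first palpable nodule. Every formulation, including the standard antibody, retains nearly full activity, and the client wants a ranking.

Retained activity equals depleted-host benefit divided by normal-host benefit. When leftover T cells suffice against tiny tumors, this ratio approaches one regardless of formulation. When normal hosts gain nothing, it becomes meaningless.

Ranking thus requires conditions where standard antibody helps mainly normal hosts. Search several starting sizes in both, including 100–200 mm³. If advanced tumors respond in neither, precede antibody with local irradiation and cisplatin in all arms, which can restore the denominator alone. Evidence is sparse and laboratories' results conflict, so validate that separation locally before ranking anything.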